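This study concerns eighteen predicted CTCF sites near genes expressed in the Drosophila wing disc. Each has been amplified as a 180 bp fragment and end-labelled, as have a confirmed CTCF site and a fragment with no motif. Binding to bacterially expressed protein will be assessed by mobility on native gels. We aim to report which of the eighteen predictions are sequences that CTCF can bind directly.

All calls will rest on full-length GST-CTCF. A screen using only the eleven-finger domain could discard real sites, because that domain does not shift everything the entire protein does. The full fusion can be purified in active form from E. coli, and we will confirm its integrity (calculated mass about 120 kDa) before use.

Reactions will initially contain 0.2 µg of protein in PBS at pH 7.4 with 5 mM magnesium chloride, 1 mM zinc chloride, 1 mM DTT, 0.1% NP-40, 10% glycerol and 200 ng/µl poly(dI-dC). Following 15 minutes at room temperature, they will run on 3.5% native polyacrylamide in TAE at 4°C and 12 V/cm for three hours.

A candidate will be called bound if the full fusion shifts it while GST alone and the motif-free fragment give no complex. Failure with a fingers-only construct will never overturn that call. Doubtful specificity will be checked by mutating the motif. A negative call will require no shift anywhere in a full-length titration that shifts the confirmed site. Claims about occupancy in wing discs will await chromatin immunoprecipitation.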